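To learn whether synaptic release shapes a fly neuron's branches, researchers block release with a protein and give control flies a disabled version. That version can itself shift branching slightly, possibly through leftover activity, and so conceal a subtle effect. Flies carrying only a fluorescent marker expose the shift. In general, disabling an agent does not guarantee that it leaves the measured outcome alone.

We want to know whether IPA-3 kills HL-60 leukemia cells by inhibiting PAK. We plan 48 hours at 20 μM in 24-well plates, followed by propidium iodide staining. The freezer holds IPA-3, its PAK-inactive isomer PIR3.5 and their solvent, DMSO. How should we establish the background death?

The tempting baseline is a disabled copy of the treatment, and any harm such a copy does is taken off the treatment's score. PIR3.5 is the disabled protein here, and DMSO wells are the marker-only flies. The distortion is much larger than in flies, though. Expect PIR3.5 to kill most of these cells and IPA-3 about a third, which reverses the comparison. The reason is unknown, and the evidence covers one dose.

PIR3.5 must therefore be validated line by line. Run DMSO beside both compounds at 5, 10 and 20 μM, and measure killing against DMSO. Hold density constant, since sparse cells can accumulate more IPA-3, and check its fluorescence after one hour with 405 nm excitation and 450 nm emission. Report the isomer's toxicity without inferring how IPA-3 kills. For that, plan an unrelated PAK inhibitor and genetic depletion from the start.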